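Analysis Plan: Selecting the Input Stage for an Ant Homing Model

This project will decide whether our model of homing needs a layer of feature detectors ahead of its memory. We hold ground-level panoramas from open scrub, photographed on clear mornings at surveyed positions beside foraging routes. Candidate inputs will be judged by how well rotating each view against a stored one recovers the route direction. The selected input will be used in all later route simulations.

Daylight panoramas record dark scrub against much brighter sky. Mismatches between the two are likely to dominate raw image differences, favouring nearby silhouettes that change quickly with position. Edge and wavelet detectors output zero for uniform sky, so a feature layer could look necessary when discounting the sky would suffice.

Our primary comparator will therefore be greyscale with sky set to zero in stored and current views. We will select a histogram threshold, verify that bright soil is untouched, and confirm reduced sky-to-terrain contrast. Unmodified greyscale will be secondary.

The outcome will be the lateral distance at which 10% of locations exceed 22.5° of error, measured at 0.5, 1, 2 and 4°/px. Sensitivity analyses will vary that cutoff, add an obstruction, and apply 5° and 10° of pitch and roll.

We will adopt a feature layer only if it exceeds the primary comparator at the model eye's resolution. A wavelet lead at 0.5°/px will not justify one for a coarser eye, because blurring removes the distant detail behind that lead. Evidence beyond single reference views is lacking, so we will retest the choice on complete routes.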